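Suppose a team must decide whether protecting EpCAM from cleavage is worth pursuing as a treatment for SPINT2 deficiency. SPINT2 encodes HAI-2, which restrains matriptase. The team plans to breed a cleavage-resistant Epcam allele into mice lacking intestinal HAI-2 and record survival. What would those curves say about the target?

Survival reflects three things: harm from remaining EpCAM cleavage, other harm from HAI-2 loss, and harm from the allele itself. Interpreting the first requires controlling the others.

The allele's own harm can swamp everything. R80A/R81A alone kills at two to three weeks, like Epcam deletion, despite normal protein abundance and localization. Hence use R80Q or R80L, which allow two to three months, with colonic damage. Confirm resistance by co-expression with matriptase. Then compare homozygotes with wild-type littermates, Epcam knockouts and intestinal matriptase knockouts for survival and three-week gut histology and permeability. Require the knockouts to separate, and reject null-like alleles before crossing.

Remaining cleavage must be measured in tissue. Either substitution removes about four-fifths or more of the excess, although cells suggest complete protection.

The other harm calls for a protease-deletion arm. Mice lacking intestinal HAI-2 die at about a week with or without either substitution, whereas deleting intestinal matriptase on the R80Q background gives about three weeks.

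So include that arm, and do not count on this degree of EpCAM protection alone to extend life.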